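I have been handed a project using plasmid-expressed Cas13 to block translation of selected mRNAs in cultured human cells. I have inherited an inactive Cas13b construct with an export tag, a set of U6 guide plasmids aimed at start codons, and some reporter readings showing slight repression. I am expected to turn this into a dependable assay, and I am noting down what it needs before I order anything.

Guides made from U6 stay mostly in the nucleus, wherever the protein goes. My readings may therefore reflect too little guide near the ribosomes, and the export tag cannot fix that. I will keep the protein and spacers but switch to a U1 cassette, so the guides are capped and exported. It needs the U1 promoter, adenosine at +1, the guide replacing the whole snRNA body (no Sm site or stem-loop 4), then the native downstream region and 3′ box. My gain is uncertain, so I will compare both promoters, each against its own non-targeting control.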